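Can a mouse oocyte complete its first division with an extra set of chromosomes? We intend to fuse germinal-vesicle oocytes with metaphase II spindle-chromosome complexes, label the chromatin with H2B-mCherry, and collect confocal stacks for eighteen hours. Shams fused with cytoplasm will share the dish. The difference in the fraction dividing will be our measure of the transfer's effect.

Let T and S be the fractions of transfers and shams that divide unfilmed, and let filming lower them by a and b. The movies then show a deficit of (S − b) − (T − a) = (S − T) + (a − b). This equals the transfer's own effect only if a = b, which sharing a dish cannot guarantee.

Here a is large: most such transfers fail to enter anaphase when filmed, and that block disappears without imaging. So measure S − T directly. Keep reporter-injected siblings of both groups in the incubator, count polar bodies at eighteen hours, and report that difference.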